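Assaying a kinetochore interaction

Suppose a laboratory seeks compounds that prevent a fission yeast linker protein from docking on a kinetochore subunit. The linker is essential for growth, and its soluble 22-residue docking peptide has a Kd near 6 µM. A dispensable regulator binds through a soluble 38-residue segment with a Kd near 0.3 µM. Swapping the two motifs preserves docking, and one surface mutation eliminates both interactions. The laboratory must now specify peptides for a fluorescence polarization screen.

Biological importance does not make a good tracer. The linker peptide would need about twenty times more protein for half binding, and attaching a dye might make it insoluble.

Label the regulator's whole segment, since it evidently shares the site. Verify its solubility, measure its Kd, and set protein to that Kd plus half the tracer concentration. Titrate unlabeled linker peptide to about 120 µM. Polarization must fall sigmoidally toward the free-tracer value, which validates the substitution and supplies the positive control. Finally, confirm that hits block the linker itself by pull-down.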